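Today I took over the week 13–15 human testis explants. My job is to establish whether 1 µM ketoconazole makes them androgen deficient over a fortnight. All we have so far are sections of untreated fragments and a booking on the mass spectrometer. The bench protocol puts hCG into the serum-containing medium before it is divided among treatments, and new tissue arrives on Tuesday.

The testosterone in each drop comes from Leydig cells, and its amount reflects both how hard they are stimulated and how much enzyme activity remains. If I stimulate them while only partly blocking synthesis, treated drops could end up resembling controls. I need not risk that, because basal secretion at these ages should be enough to show inhibition across 14 days.

On Tuesday I will therefore make the bottle without hCG or LH. Fragments from each specimen will get vehicle or ketoconazole, both at 0.1% DMSO. Only a third set will get hCG, at 1 IU/mL, to tell me whether the tissue responds.

Every 48 hours I will exchange all the medium, saving it in one tube per fragment. After measuring testosterone and androstenedione, I will calculate percentage suppression as 100 × (1 − treated/same-specimen vehicle mean) and run paired tests. I expect to lose less than half the testosterone.

Laboratories disagree and masking has little documentation, so I must confirm suppression here. I would reinstate hCG only if a side-by-side test showed that suppression held.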